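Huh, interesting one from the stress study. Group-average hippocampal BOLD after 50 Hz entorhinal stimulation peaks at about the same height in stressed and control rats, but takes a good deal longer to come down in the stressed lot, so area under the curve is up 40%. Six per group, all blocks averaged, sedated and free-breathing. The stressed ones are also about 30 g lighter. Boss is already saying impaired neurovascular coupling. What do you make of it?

My first suspicion is that the neural response lasts longer in the stressed rats. Entorhinal stimulation at 50 Hz can trigger hippocampal afterdischarges, often with nothing visible under sedation, and stress can lower the threshold. A couple of extra rats with afterdischarges could give the average that tail, and with six per group that could also be chance.

Next comes physiology. Free-breathing sedated rats can retain CO2, which slows the BOLD response, and stress may change sedation depth. The 30 g is typical of stress, but check that doses were weight-adjusted and electrode tips landed in the same place. Altered coupling is plausible but comes third, and you can't claim it without showing comparable neural activity.

Start by plotting every block for every rat, without resetting the baseline between blocks. A first response that stays elevated and leaves the next two looking weakened suggests afterdischarges. Classify each rat by that response, blind to group, and report the counts. Then compare the late, stable blocks within a class, as numbers allow, alongside the result for all rats. Just dropping the first block may not do, because later responses can differ too. Tails that track breathing rate or time under sedation suggest physiology. A similar tail on every block in most stressed rats makes your boss's idea more credible. Also check that the 40% survives dropping each animal in turn.

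Then record hippocampal field potentials in three or four rats per group, using the same sedation and trains, and take blood gases. The bench is fine, ideally with laser Doppler alongside. If you find afterdischarges, compare their threshold and duration, then rescan below threshold or with shorter trains. Greater excitability after stress would be a good finding in itself. If CO2 differs, adjust sedation or ventilate to an arterial pCO2 of 35 to 45 mmHg, holding temperature at 37 °C.

If neural activity and gases match and the tail persists, test vascular reactivity and recovery with a couple of minutes of 5% CO2. If you can't run more animals, report a prolonged BOLD response with per-rat decay times and leave the mechanism open.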